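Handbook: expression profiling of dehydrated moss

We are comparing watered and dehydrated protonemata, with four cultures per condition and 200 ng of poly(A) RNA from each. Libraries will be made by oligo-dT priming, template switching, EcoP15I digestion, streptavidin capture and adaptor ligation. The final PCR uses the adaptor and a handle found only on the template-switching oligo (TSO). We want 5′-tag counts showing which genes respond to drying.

1. Order both the oligo-dT primer and the TSO with 5′ biotin-TEG and an EcoP15I site. Modifying only the TSO seems logical, but an unmodified primer can generate byproducts containing its own sequence, which biotin-TEG suppresses.
2. Reverse-transcribe with about 1.2 µM of each oligo, then hydrolyze the RNA. Make double-stranded cDNA in about three PCR cycles, using two biotin-TEG primers so that both ends stay modified.
3. Digest, capture and ligate an adaptor with a degenerate two-base 5′ overhang to fit the variable cut ends.
4. Amplify for about twelve cycles from the adaptor and TSO handle. Captured poly(A) ends lack that handle and should not amplify exponentially.
5. Gel-purify the roughly 25-base tag with both adaptors. Sequence from the ligated side so that read starts vary.
6. Measure the fraction of unfiltered pilot reads containing primer sequence in either orientation, since evidence for suppression is thin and its size unknown.
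7. Calculate 1,000,000 × gene tags / all mapped tags. Omit length correction because each transcript gives one tag, and confirm fold changes by qRT-PCR.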